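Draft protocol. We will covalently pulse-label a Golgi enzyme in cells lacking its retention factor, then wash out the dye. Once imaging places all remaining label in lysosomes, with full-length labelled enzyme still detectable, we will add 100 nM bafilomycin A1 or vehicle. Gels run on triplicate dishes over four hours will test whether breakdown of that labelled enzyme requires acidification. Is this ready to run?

Comments. New synthesis is the obvious worry, but enzyme made after the wash carries no label.

An inhibitor with several sites of action can mislead when more than one affects the measurement. Catalase, used to remove peroxide from honey, can also weaken a second antibacterial ingredient and so inflate peroxide's share. Likewise, prolonged bafilomycin can preserve an enzyme in the Golgi, apparently by stopping its departure. Finding a destination therefore calls for blotting lysosomes isolated without it, with and without protease inhibitors.

That error requires cargo still on its way. Your labelled molecules have all arrived before dosing, leaving the textbook use of the drug against acid-dependent digestion. Go ahead.

1. Label, wash and chase as drafted.
2. Add bafilomycin or vehicle.
3. Compare loss of the full-length labelled band over four hours.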